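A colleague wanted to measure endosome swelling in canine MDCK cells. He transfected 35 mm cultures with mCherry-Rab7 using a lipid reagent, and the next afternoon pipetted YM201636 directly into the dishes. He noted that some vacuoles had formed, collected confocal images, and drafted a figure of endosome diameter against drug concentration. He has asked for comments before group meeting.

The concentration axis is the weak point. The inhibitor went into medium containing transfection reagent, where it can readily precipitate, so the cells may have received less than the figure states. His vacuoles establish only that some drug was active. In HeLa cells, as little as 100 nM gives mild vacuolation within four hours.

He should repeat the experiment with a minimum of three washes, since even replacing the medium once would leave reagent behind. Each wash consists of gently adding 2 mL of warm, drug-free complete medium, rocking and removing it, with no drying in between. Controls need the same washes. The clock starts when he adds inhibitor prediluted in unused medium.

Both then and at imaging, he should check for crystals against a transfected vehicle culture. He should also compare equally dosed mock-transfected and untransfected cells. Crystals or a blunted mock response call for further washing ahead of any dose increase.

The precipitation is known only from bench observation and has not been quantified, so no correction factor can rescue the draft. The MDCK dose range should come from washed cells.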